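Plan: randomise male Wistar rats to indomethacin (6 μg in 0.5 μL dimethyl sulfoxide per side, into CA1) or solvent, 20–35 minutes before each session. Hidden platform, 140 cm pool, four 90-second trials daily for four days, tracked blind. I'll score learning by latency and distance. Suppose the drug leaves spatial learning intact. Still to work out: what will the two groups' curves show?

I want to know whether anything here could separate the curves even with learning intact. Indomethacin can cause gut injury and malaise, or relieve postoperative pain, any of which might change swimming. But 12 μg in total is roughly 0.04–0.05 mg/kg, well below the milligram-per-kilogram doses associated with those effects, even if it all reaches the circulation. Locally it is concentrated, and some may precipitate as the solvent disperses. Still, half a microlitre in CA1 has little access to the systems needed to see, swim or want to escape. It would have to alter those consistently to move the group mean, and I see no good reason to expect that.

Then I consider the dimethyl sulfoxide, cannulas, restraint and water. The solvent perturbs membranes, cannulas damage some tissue, and handling and cooling are stressful. These could slow learning somewhat, but both groups receive them equally, and at this volume they are unlikely to flatten the curves. Indomethacin blocks fever, but this dose should not appreciably change normal body temperature during four short swims.

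I therefore expect two falling, essentially overlapping curves for both latency and distance. As a rough estimate, daily mean latency will go from 50–70 seconds on day one to 15–25 seconds on day four, with the largest gains early and path length shrinking in proportion. Swim speed, available from the same tracks, should be similar. There should be a clear effect of day, with no meaningful treatment effect or treatment-by-day interaction.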